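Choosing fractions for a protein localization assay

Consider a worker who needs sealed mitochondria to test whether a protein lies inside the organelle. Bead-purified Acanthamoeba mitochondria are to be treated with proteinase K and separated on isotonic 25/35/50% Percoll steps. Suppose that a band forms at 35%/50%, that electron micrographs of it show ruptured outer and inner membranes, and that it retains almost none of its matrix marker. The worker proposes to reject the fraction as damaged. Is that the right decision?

Rejection is correct here. It becomes a mistake when the only evidence against a band is its depth. After brief proteinase K treatment, bead-purified Acanthamoeba mitochondria band at 35%/50% instead of 25%/35%, even with both membranes looking intact by electron microscopy. This is why such preparations call for a 50% bottom layer, inspection of the tube before anything is withdrawn, and a plan to collect at the lower interface.

Position, however, can no more prove integrity than disprove it. In the present case, two observations that are independent of position settle the matter. The micrographs show broken membranes, and the missing marker indicates that the matrix contents have escaped. The same findings would disqualify a fraction from any level of the gradient. A localization assay on this material would mislead, because proteins that are normally enclosed could be exposed or lost.

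The worker should record the fraction as damaged, exclude it from the assay, and prepare fresh mitochondria.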